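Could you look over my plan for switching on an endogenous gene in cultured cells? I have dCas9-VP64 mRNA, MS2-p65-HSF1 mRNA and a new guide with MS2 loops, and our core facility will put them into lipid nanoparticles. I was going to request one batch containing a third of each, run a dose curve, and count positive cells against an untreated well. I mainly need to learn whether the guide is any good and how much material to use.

Please change the order before the facility mixes anything. At one third of the RNA, MS2-p65-HSF1 (MPH) may turn your gene on without guide targeting. That could give a convincing dose curve for a useless guide.

1. Request individual particles for each RNA, and add a scrambled guide carrying MS2 loops.
2. Centre the experiment on 0.8 parts dCas9-VP64, 0.00625 parts MPH and 1 part guide by mass. For 100,000 cells, that is about 80, 0.6 and 100 ng.
3. Change only MPH, covering 0.1 to 100 ng and none at all. Pair your guide with the scrambled one throughout, since this comparison matters most. Include a validated guide if one exists.
4. Subtract the scrambled percentage of positive cells from the targeting percentage. Settle on the lowest MPH dose where that difference is nearly maximal and scrambled remains around the untreated level.
5. Have that ratio packaged together, then run your dose curve with both guides. Should background appear, cut MPH first and try it by itself.

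These proportions are not widely tested, so retitrate for any new promoter, cell type or formulation.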